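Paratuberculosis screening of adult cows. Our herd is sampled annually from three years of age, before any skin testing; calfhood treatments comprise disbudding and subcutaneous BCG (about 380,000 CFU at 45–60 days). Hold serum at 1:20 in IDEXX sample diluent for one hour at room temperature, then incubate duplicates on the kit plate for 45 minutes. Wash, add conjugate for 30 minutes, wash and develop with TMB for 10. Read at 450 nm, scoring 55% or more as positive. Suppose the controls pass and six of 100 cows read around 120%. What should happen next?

The calfhood BCG deserves a moment's thought, because it shares antigens with Mycobacterium avium subspecies paratuberculosis (MAP) and could in principle raise cross-reacting antibodies. To explain these results, however, those antibodies would have to persist for nearly three years or longer and still give about twice the cut-off signal. A single modest dose in a young calf produces mainly cellular immunity, with little antibody, and that antibody should have faded long before sampling. The kit diluent also contains Mycobacterium phlei extract, which absorbs much of the broadly reactive mycobacterial antibody, and the cows are bled before tuberculin can boost any response. BCG is therefore a very unlikely explanation.

Record the six cows as strongly seropositive and probably infected with MAP. Submit individual faecal samples for PCR to confirm infection and gauge shedding, particularly before culling valuable animals. Shedding can be intermittent, so a cow with a negative PCR should remain under suspicion and be retested in a few months.

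Meanwhile, keep all six away from shared calving pens and young stock, and do not feed their colostrum or milk to calves. Prioritise confirmed shedders and any cows with weight loss or diarrhoea for culling, and flag their daughters for follow-up. The apparent prevalence is 6%, but the true figure is probably higher because the ELISA misses many early infections, so continue annual testing of the remaining cows.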